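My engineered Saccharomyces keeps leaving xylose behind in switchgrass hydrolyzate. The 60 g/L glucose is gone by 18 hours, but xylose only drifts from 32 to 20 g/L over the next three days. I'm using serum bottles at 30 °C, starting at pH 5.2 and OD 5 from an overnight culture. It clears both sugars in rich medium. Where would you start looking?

I'd start with acetic acid and pH. At pH 5.2, about a quarter of the acetate is in the undissociated form that enters cells, and that fraction rises if the pH falls during glucose fermentation. Xylose supplies ATP much more slowly than glucose, so cells can finish glucose and then struggle to pump out protons. Measure acetate and pH at 18 hours. More than about 3 g/L at pH 5 or below would fit, and the fix is to start at pH 6.0 and stay above 5.5.

Next comes nutrient shortage, since switchgrass hydrolyzate is often low in usable nitrogen unless it was ammonia pretreated, and the glucose phase can exhaust it. Third is the combined stress of phenolics and ethanol, which calls for more cells or a milder hydrolyzate.

One experiment should separate these. Run duplicate bottles of unchanged hydrolyzate, hydrolyzate at pH 6.0 with 50 to 100 mM MES, hydrolyzate with 5 g/L yeast extract and 1 g/L urea, and both changes together. Include rich medium with matching sugars in identical bottles. If your earlier control was in aerated flasks and this one stalls, oxygen is the issue, especially if a xylose reductase strain is accumulating xylitol. In that case try slight aeration, or add 10 mg/L ergosterol and 0.4 g/L Tween 80 to cover anaerobic lipid needs.

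Sample at 0, 18, 24, 48 and 72 hours for sugars, ethanol, xylitol and pH, and compare xylose rates after glucose is gone. Vent the bottles through a filtered needle or airlock, since this much sugar builds substantial pressure. Watch for lactate too, because pH 6 favors bacteria.

If neither pH nor nutrients help, check viability at 24 hours and try 75% strength or activated charcoal treated hydrolyzate with the sugars restored. Recovery with charcoal points to phenolics or furans. The practical fallback is to inoculate at OD 15 to 20 with cells grown in 25 to 50% hydrolyzate.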